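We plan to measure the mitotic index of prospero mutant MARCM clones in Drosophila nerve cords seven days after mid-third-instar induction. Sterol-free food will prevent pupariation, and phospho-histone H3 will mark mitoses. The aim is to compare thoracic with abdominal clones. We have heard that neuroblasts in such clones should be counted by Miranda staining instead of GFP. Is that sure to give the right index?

No. Miranda is a workable way to find these cells, but it has not been shown to count them more accurately. Many mutant neuroblasts lack GFP by day seven and seldom divide, so a GFP-based index omits a largely inactive part of the clone. A Miranda-based denominator can instead be padded with normal neuroblasts, which also seldom divide. We will choose between them as follows.

1. Induce sparsely. Collect induced larvae and identically fed, uninduced siblings on days three and seven.
2. Fix cords for at least five minutes in 4% formaldehyde/PBS. Stain in 0.5% Triton/PBS with mouse anti-Miranda (1:50), chicken anti-GFP (1:1000) and rabbit anti-phospho-histone H3 (1:500).
3. Inspect Miranda across each cord without restricting it to green regions. Map normal thoracic and abdominal neuroblasts in the siblings. Do not assign cells by shape, because aged normal cells and mutant cells both bear extensions.
4. Compare the two counts over time. Retain GFP if they match. Adopt Miranda if clusters specific to induction acquire GFP-negative cells. If both counts drop, assay death and differentiation. If the siblings contain clusters, verify membership with an independent marker.
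5. Where Miranda is adopted, first try defining a clone as a contiguous cluster of extra Miranda-positive cells, excluding the mapped normal neuroblasts.
6. Calculate the mitotic index as phospho-histone H3-positive cluster neuroblasts divided by all cluster neuroblasts. Apply the same membership rule above and below the line.
7. Calculate the labelled fraction as GFP-positive cluster neuroblasts divided by all cluster neuroblasts, separately for each region and day. This shows how much of each population a GFP-based index would cover.

If either region needs Miranda counting, we will use it for both, and present the thoracic and abdominal indices beside their labelled fractions.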